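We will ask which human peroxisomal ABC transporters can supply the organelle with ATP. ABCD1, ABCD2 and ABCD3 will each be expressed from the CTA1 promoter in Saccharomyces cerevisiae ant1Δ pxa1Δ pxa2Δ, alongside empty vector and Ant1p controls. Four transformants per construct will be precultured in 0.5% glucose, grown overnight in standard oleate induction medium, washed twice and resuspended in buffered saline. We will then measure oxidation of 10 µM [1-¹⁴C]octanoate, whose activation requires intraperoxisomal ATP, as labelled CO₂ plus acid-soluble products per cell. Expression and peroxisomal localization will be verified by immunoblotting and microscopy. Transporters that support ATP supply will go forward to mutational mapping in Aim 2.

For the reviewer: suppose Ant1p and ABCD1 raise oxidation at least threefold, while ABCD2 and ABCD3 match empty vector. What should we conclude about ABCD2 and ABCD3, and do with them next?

The cells move from roughly 3 to 4 mM oleate, assuming the usual 0.1% or so, into just 10 µM labelled octanoate. At comparable cell density, retaining only 0.3% of that oleate would match the entire substrate pool. Two washes will remove most of the medium, but not fatty acid held in membranes and lipid droplets, and a strain with impaired oleate oxidation is likely to hold plenty.

This would not affect all constructs equally. Without Pxa1p and Pxa2p, the empty vector and Ant1p strains lack the main route for importing oleoyl-CoA. The human proteins are acyl-CoA transporters and can be expected to reopen it to differing degrees. Imported oleate would compete with octanoate for CoA and the oxidation enzymes. To the extent that it is cleaved from CoA during transport and reactivated inside, it would also consume the very ATP being assayed. A transporter could therefore supply ATP while suppressing the signal that reports it.

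The positive results do not remove this risk. Ant1p shows that the assay works when little oleate enters. ABCD1 favours very long saturated chains, whereas ABCD2 and ABCD3 are better suited to unsaturated substrates, so the proposed pattern could reflect fatty acid preference alone.

Other explanations are better covered. Immunoblotting and microscopy will address absent or mistargeted protein, and four transformants make an aberrant clone unlikely. Glucose at 0.5% should be exhausted well before the assay, so persistent repression of CTA1 is improbable. Counting acid-soluble products together with CO₂ prevents a change in the downstream fate of acetyl units from looking like lost oxidation.

I would conclude only that ABCD2 and ABCD3 do not restore octanoate oxidation in oleate-grown cells. I am confident that there is enough oleate to make competition credible, though much less sure that it would erase a threefold signal.

Before excluding either from Aim 2, the applicants should repeat the full comparison without oleate, using glycerol or ethanol to derepress CTA1. Because induction will be weaker, they should confirm that the transporters remain detectable at peroxisomes and that Ant1p still clearly exceeds empty vector. Any transporter that then rescues oxidation should go forward, and any that remains negative while ABCD1 works can reasonably be set aside.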